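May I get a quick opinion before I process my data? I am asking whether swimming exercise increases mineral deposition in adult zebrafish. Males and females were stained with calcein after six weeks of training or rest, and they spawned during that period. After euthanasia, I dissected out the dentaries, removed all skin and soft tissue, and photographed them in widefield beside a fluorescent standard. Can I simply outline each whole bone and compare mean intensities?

Yes, outlining the whole bone suits these samples.

A whole-jaw outline becomes misleading when bone is viewed through the skin of fish older than about four weeks. That skin carries breeding tubercles with dead, keratinized caps that stain with calcein. The signal can disappear within a day when caps shed, often after spawning, and comes back after 7–14 days. Such images need the tubercles excluded by depth or location.

You removed the skin before imaging, and the tubercles, being epidermal, went with it. Their shedding cannot affect your measurements, so there is nothing to mask and no need for optical sectioning on that account.

Go ahead with your usual analysis. Confirm that exposure and bone orientation were consistent and that no pixels are saturated. With the group labels hidden, trace each dentary, subtract the mean of a nearby empty area and divide by the mean of your standard. Average the left and right bones to obtain one value per fish, then compare trained and rested animals.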